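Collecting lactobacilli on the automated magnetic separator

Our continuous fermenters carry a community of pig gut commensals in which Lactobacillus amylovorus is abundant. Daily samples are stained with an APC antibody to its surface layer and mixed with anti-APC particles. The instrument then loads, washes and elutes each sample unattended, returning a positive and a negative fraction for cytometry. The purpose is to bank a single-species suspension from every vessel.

The usual way to raise purity is to select a two-column program, but bacteria adhering to the target will probably accompany it through both columns. Detach them before starting the instrument.

1. Complete antibody and particle binding first, so that labelling takes place on intact antigen.
2. Wash with separation buffer at 13,000 × g for 5 minutes and drain the pellet well, because serum suppresses trypsin activity.
3. Suspend it in about 500 µL of 0.25% trypsin-EDTA and warm at 37 °C for 15 minutes. This essential step can shed adherent species yet leave the target stained and capturable.
4. Run positive selection immediately and keep both fractions. Stagger the samples, since digestion continues in the queue.
5. Validate against an enzyme-free half of the same sample, as the treatment is unproven for this antigen and instrument. Look for fewer non-fluorescent events in the positive fraction without loss of target, and use a briefer incubation if loss occurs.
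6. Plate and sequence before banking, because the cytometer counts a target and its attached neighbour as one positive.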